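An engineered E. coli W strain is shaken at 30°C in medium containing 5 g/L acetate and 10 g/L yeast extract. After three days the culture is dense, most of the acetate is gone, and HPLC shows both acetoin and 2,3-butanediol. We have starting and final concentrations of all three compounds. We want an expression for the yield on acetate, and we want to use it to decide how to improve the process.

Dividing product by acetate consumed would credit acetate with everything made from the extract. To see what follows, let P be acetoin plus butanediol, summed because their ratio shifts. Write

P = B + Y × A,

where B is product supported by the supplement, A is acetate consumed and Y is net yield. A matching culture without acetate estimates B, so

Y = (P − B) / A.

The hasty ratio is too high by B/A. With this much extract, B can approach P, leaving Y near zero however precisely we subtract. We therefore need a medium that supports growth, keeps B small and lets acetate become product. The algebra sets that goal, while the recipe is empirical.

1. Remove the extract. Use strongly buffered mineral salts, trace metals and 5 g/L acetate.
2. Support early growth with 0.88 g/L aspartate, given once, since it is needed only at the start.
3. Supply vitamins at these mg/L concentrations: nicotinic acid 7.5, pantothenate 6.8, thiamine 4.5, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.
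4. Compare the host with its ldhA adhE deletion derivative, which can produce more even aerobically.
5. Wash the inoculum to limit carryover into B, then incubate from OD600 0.5 at 30°C.
6. Measure P and B across aspartate doses, including none, and select the smallest that maintains P − B.

The model gives two checks. Doubling a sufficient supplement should increase B while leaving P − B unchanged, and P should still rise once aspartate is exhausted. Both matter because additivity is an assumption, unconfirmed by isotope tracing.

Expect Y near 0.05 g/g in flasks, against a ceiling of about 0.37 g/g. Keep measuring B, since ignoring it overstates yield roughly 1.4-fold even with aspartate.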